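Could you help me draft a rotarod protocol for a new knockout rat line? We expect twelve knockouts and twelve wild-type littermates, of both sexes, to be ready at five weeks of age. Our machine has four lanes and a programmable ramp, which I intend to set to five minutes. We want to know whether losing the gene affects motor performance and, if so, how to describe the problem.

Build the protocol around what you will do if a rat holds on and gets carried through a full turn. Once that happens, its fall time combines time spent keeping pace with time spent staying aboard afterward.

This matters in young adult Myt1l+/- mice on C57BL/6N, which fall earlier than littermates without a detectable difference in time to first passive rotation. Stopping at the rotation misses their phenotype, while fall times alone invite an unsupported claim of poor coordination. Your rats may behave differently and may hardly cling at all, so treat this as a risk to check.

1. Weigh the animals and position a camera to cover all four lanes.
2. Start with two days of testing, with three trials per day and rests of at least an hour.
3. Mark the moment each rat completes its first passive rotation, without removing it or stopping the timer.
4. Carry on until it falls or reaches 300 seconds. Enter that time and how many rotations it rode. Where there were none, enter zero and let the trial's end serve as both times.
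5. Compare genotypes on both times, treating trials as repeated measurements of each rat. A shortfall of the same size in both was already there before clinging. One that appears only in fall time developed afterward.
6. Before describing the first phase as spared, confirm that its confidence interval excludes a meaningful shortfall.
7. For a late gap, compare rats of the same sex and similar weight. Suspect weight if the gap goes away. If it stays, run grip and beam-walking tests before assigning a cause, since poor balance after a turn could also shorten the ride.

If the footage shows that both genotypes almost never rotate, use fall latency alone for later cohorts. Otherwise, keep all three measurements and describe the deficit by the phase in which it appears.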